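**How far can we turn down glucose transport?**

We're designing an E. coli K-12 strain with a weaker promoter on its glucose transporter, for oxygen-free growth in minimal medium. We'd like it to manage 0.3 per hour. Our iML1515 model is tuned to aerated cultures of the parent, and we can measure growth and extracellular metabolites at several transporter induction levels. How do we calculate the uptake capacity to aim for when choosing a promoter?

**Best answer**

Most people would close oxygen, fix growth at 0.3 and read off minimum glucose uptake. That makes your promoter choice depend on aerobically fitted ATP maintenance, which may be the wrong size and shape.

With NCM3722 derivatives on glucose, fitted maintenance grows to roughly 70 mmol/gDW/h in fast aerobic cultures. In anaerobic ones it remains around 20 as growth changes. The gap narrows as glucose limitation slows the cells, so one correction factor won't fix it.

Not every lab finds the same gap, so check the parent first. Measure growth, glucose uptake and succinate secretion in a fast anaerobic culture. Fix growth and succinate in the oxygen-free model and minimise uptake. A match within error supports your parameters at that rate, and you can repeat the check near 0.3.

If either comparison fails, use induction levels spanning your target and fit the growth-associated slope and non-growth-associated intercept separately to anaerobic uptake. Then calculate minimum uptake at 0.3 with the validated parameters, and choose a promoter that delivers at least that capacity.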